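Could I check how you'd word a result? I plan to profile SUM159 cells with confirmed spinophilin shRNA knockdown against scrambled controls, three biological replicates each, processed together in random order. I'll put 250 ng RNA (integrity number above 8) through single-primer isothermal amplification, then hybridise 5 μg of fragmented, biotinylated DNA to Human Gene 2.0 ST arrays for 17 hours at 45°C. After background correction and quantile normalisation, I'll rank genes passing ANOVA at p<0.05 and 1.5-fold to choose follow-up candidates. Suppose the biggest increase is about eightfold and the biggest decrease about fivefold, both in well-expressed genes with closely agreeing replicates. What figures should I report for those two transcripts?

I'd report them as measured: about eightfold higher and about fivefold lower in knockdown than in scrambled cells by microarray, or log2 changes of roughly +3.0 and −2.3. Give each its confidence interval and p-value, with n = 3 per group.

I do ask myself whether the extremes of a list of thousands could just be lucky draws. But with well-expressed genes and tight replicates, the standard error should be roughly 0.1 to 0.2 log2 units. Even an unusually lucky error would be a small part of a shift of two or three units. Selection matters much more for the genes scraping past 1.5-fold.

Could amplification or hybridisation have produced them? Those biases mostly depend on sequence, and each transcript is being compared with itself, from equal amounts of good RNA processed together in random order, so they largely cancel. If anything, arrays tend to compress large ratios. So I see no reason to discount either figure, and both genes belong at the top of your follow-up list.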